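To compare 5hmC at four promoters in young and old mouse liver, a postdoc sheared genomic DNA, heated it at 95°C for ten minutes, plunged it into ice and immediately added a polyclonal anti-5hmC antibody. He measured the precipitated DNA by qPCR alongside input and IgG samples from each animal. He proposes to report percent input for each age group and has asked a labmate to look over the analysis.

The analysis is appropriate. The cytosine on the opposing strand becomes a concern when an antibody is given double-stranded DNA, where it may recognize hmC facing mC or hmC but overlook hmC facing plain C. Here the heating and rapid chilling separated the strands before binding, so there is no partner cytosine to influence capture. He should calculate percent input as planned, allowing for the fraction saved as input, confirm that recovery exceeds IgG, and compare the ages with animals as replicates. The values describe relative hmC enrichment at each promoter.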